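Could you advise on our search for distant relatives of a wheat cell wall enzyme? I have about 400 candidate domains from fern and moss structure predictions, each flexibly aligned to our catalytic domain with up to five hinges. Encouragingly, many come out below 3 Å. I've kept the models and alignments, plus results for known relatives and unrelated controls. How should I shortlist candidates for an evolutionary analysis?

Rescore before you shortlist. Even five hinges can bring unrelated domains to a low RMSD by rearranging their fragments.

Reuse each alignment's N matched residues, but take their Cα coordinates from the models as they were before bending. Fit them together as one rigid body, trimming nothing, and record the RMSD. Use your relatives and controls to calibrate m and a threshold for RMSD − mN, then keep candidates below it. Check apparent hinge motions before discarding anything, and seek independent support for the survivors, which might merely share the fold.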